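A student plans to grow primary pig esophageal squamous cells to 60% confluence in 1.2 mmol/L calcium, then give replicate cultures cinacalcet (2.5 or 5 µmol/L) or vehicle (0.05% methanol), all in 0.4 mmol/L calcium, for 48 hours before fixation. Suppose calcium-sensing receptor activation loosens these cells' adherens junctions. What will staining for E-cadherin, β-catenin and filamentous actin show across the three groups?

I start with what junction staining relies on. It is usually done on epithelial sheets in millimolar calcium, where cells touch and E-cadherin has enough calcium to stay adhesive. Could 0.4 mmol/L dismantle the junctions by itself, leaving nothing for cinacalcet to loosen?

Esophageal squamous cells behave much like keratinocytes, which grow well in low calcium and lose their junctions mainly around 0.1 mmol/L or below. At 0.4 mmol/L, contacts already formed in 1.2 mmol/L should persist, and islands at 60% confluence provide plenty to score. Any slight weakening is shared by the vehicle group, so it would not be credited to the drug. Cinacalcet also needs some calcium because it sensitises the receptor allosterically, and this level should support that while keeping baseline activation low.

Given the supposition, I expect vehicle cultures to show cohesive islands, with E-cadherin and β-catenin outlining cell borders beside a cortical actin belt. At 2.5 µmol/L cinacalcet, border staining for both proteins should be weaker and more broken, with more cytoplasmic signal and less orderly cortical actin. At 5 µmol/L, these changes will probably be stronger, with gaps between cells and actin redistributed away from contacts. Some released β-catenin may appear in or around nuclei, although loosening alone does not guarantee that. The differences from vehicle can reasonably be attributed to cinacalcet.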